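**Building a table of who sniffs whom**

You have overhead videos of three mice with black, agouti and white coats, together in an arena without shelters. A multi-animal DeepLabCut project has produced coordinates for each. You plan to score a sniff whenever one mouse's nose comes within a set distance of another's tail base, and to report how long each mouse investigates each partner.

A table made straight from these coordinates may undercount sniffing and credit it to the wrong mouse. Multi-animal tracking loses points and exchanges identities during contact, and a missing nose looks like no sniff.

**Check:** Hand-label held-out contact frames. Divide the points with correct identity, landmark and position by all hand-labeled points. Accuracy among returned points alone can look good despite many gaps.

**Fix:** Further labeling in the same project rarely helps much. Rebuild it as a single-animal project (`multianimal=False`) in which each coat has its own parts, such as `agouti_nose` and `white_tailbase`. Every part is then always predicted. Connect parts only within a mouse, label all three with many contacts, and add roughly 200 frames per round until held-out accuracy settles.

**Before scoring sniffs:** Repeat the check, since evidence for the gain is limited. Misplaced points can create false sniffs, so inspect jumps and implausible lengths, remove absences, and compare some bouts with manual scoring. If false events cost more than missed ones, multi-animal mode may still be preferable.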